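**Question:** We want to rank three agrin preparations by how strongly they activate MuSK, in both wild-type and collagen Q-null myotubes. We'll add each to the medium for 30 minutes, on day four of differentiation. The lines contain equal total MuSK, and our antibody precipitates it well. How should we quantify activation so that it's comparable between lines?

**Best answer:** Your lysate will mix receptors that could respond with others that couldn't, and a blended signal can stay level while its parts move. Enzymologists probably lose sight of real reaction steps this way, when a shape change brightens a fluorescent probe just as product release dims it.

Agrin reaches only surface MuSK. Losing collagen Q can shrink that pool without changing the total, so phospho/total would undersell activation per accessible receptor in your null line.

For each preparation, calculate phosphotyrosine over precipitated MuSK and subtract the vehicle value (R). Label parallel unstimulated dishes with membrane-impermeable biotin, quench, lyse and capture on streptavidin, then measure MuSK over transferrin receptor (S). Express both relative to wild type, and report R, S and R/S together.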